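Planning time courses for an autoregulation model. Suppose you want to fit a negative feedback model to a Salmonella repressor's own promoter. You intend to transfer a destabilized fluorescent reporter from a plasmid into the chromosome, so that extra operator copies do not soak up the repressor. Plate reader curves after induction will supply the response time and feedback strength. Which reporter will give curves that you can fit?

Each curve combines promoter activity with reporter maturation and removal, and only signal above background constrains the model. AAV and LVA tags can erase that signal. In at least one Salmonella strain, they permit detection on plasmids but not from a single copy, even with a strong promoter. A fit could misread the flat trace as tight repression.

Remedy: Start from mNeonGreen-ASV, which remains detectable and halves in roughly an hour. Other laboratories' results vary, so measure this yourself.

Construct untagged, ASV and AAV fusions at the final locus. Read three independent induced cultures of each with a nonfluorescent control, and proceed only if the untagged fusion is obvious. Block translation with 10 µg/ml chloramphenicol and 50 µg/ml spectinomycin. Collect fluorescence and OD600 every 10 minutes for three hours. Calculate the background-corrected ratio R of tagged to untagged signal. If it falls exponentially, the slope of ln R against time is approximately minus the degradation rate.

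Choose a visible version that decays fast enough, using a plasmid only if none does, and enter its measured rate in the model.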